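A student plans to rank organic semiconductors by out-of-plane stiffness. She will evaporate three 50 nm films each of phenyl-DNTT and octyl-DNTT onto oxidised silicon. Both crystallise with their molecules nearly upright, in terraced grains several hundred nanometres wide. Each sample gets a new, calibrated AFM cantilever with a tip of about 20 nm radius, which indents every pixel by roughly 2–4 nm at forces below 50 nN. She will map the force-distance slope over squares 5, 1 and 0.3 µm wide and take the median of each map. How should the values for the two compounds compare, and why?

I start with what the tip presses on. With the molecules upright, each layer is roughly 2.5–3.5 nm tall, so the load passes through cores and substituents in series. Octyl chains can tilt and kink, whereas phenyl groups are short and rigid. The softer element dominates the compliance, so I expect the octyl film to yield more.

Could the silicon hide that? A 20 nm tip at 2–4 nm depth gives a contact radius of roughly 6–9 nm, against 50 nm of film. I estimate that the substrate raises the apparent stiffness by roughly 15–25%. It acts similarly on both films, however, and would need to dominate the response to erase their difference.

Could the slope saturate because the cantilever does all the bending? A force of 50 nN at 3 nm implies a contact stiffness of roughly 25 N/m and a modulus of order 1–2 GPa. A lever much softer than that contact would compress the contrast, but resolving nanometre indentations with a calibrated lever means its deflection can be subtracted. Changing tips matters modestly too: a 20% radius error shifts the slope by about 10% at fixed depth. Reversing a difference of several tens of percent would take much larger errors, consistently favouring one compound across three tips each.

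I also wonder about edges. The contact is roughly 15 nm across, while grains are hundreds of nanometres wide, so most pixels should land on flat terraces. The 0.3 µm map may sample just one grain, but the larger maps cover many, and medians suppress the boundary outliers.

I therefore expect phenyl-DNTT to give the higher median slope at all three scan sizes, plausibly by tens of percent up to about twofold as a rough estimate. Octyl-DNTT is softer because its flexible alkyl layers lie directly in the load path. The plan should rank them correctly, although the slopes are contact stiffnesses rather than intrinsic moduli.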